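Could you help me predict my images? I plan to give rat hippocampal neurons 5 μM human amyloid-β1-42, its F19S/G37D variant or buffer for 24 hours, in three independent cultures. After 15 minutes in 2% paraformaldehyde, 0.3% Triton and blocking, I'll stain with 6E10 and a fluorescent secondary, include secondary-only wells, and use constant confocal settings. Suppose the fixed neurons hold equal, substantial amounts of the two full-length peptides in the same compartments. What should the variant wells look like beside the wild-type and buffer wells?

My first question is whether 6E10 can still see the variant. It recognizes roughly residues 3–8, and the substitutions lie at 19 and 37, so the nearer is about eleven residues away. Both peptides keep the epitope, and fixation should treat their identical N-termini similarly. Aggregation could mask some wild-type sites, but the N-terminus usually stays exposed, so I'd expect only a modest difference, if anything favouring the variant.

Next I wonder whether a soluble 4.5 kDa peptide could wash out after mild fixation and Triton. It has an N-terminal amine and two lysines for crosslinking, and you stipulate equal, substantial amounts in the fixed cells, so that shouldn't drive the comparison.

Could endogenous protein swamp the signal? The 5 μM dose is roughly a thousandfold or more above secreted rat amyloid-β, and the rodent sequence differs at residue 5, within the epitope, so rat peptide and its precursor bind 6E10 poorly.

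I therefore expect clear staining in the variant wells, broadly like wild type in brightness and location, and well above the buffer wells, which should look close to secondary-only. Dark variant wells would not be explained by these mutations destroying the epitope.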